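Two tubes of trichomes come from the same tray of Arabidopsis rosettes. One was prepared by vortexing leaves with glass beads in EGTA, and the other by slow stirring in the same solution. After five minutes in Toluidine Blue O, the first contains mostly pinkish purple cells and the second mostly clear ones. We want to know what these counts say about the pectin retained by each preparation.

A wall looks positive only if it contains acidic polysaccharides and enough dye has reached them. As a simple model, write F(t) = P × A(t). Here F is the positive fraction at time t, P is the fraction with enough stainable material, and A is the share of those sufficiently penetrated.

The ratio of two counts equals the ratio of their P values only when A matches. Vortexed trichomes mostly stain within five minutes, probably because beads damage their walls, although this is unproven. Stirred ones need about an hour. An early count therefore confounds access with content, and we must wait until A approaches one in both tubes.

Accordingly, mix 20 µL of trichomes in phosphate-buffered saline with 20 µL of 0.02% (w/v) dye and leave for at least an hour in darkness. Count aliquots at 5, 30, 60 and 120 minutes, and compare where both curves are flat.

Ruthenium Red colors both kinds of preparation evenly, giving an independent check. Only weakness in both it and the prolonged stain suggests depletion, which chemistry must confirm. Since F counts cells above a threshold, matching plateaus cannot exclude partial loss.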